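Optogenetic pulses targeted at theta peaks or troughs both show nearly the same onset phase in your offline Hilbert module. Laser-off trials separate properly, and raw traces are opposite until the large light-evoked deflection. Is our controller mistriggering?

Almost certainly not. Opposite raw traces before the pulse, together with properly separated laser-off trials, indicate that the controller is working. Offline Hilbert analysis with zero-phase filtering uses data from both sides of each time point, so the large evoked deflection leaks backward and pulls both conditions toward the same onset phase.

To confirm this, add the average light-evoked deflection to your laser-off traces at their trigger times and rerun the module. The phases should collapse in the same way.

Report targeting accuracy from the laser-off trials, ideally randomly interleaved and using identical trigger rules. If you need phase on each stimulated trial, cut the raw data just before light onset, then use autoregressive forecasting or an endpoint-corrected Hilbert transform, validated on laser-off trials. Simply truncating or blanking before an ordinary Hilbert transform puts an edge artifact exactly where you're measuring. Leave the controller settings as they are.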